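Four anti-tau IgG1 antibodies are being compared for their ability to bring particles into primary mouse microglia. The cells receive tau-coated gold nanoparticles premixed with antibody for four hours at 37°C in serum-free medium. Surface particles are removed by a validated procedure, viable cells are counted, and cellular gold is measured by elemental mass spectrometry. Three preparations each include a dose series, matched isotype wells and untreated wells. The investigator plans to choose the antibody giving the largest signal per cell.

Any cellular cargo measurement follows a balance: the amount present equals the amount that entered minus the amount lost. Write this as dM/dt = u − kM, where u is the entry rate and k describes destruction of whatever is detected.

When the detected material is a tau epitope, k matters. Fcγ receptor engagement can raise it enough that an effective antibody leaves less signal than control, and ranking by the largest signal can favour poor clearers.

Here the instrument detects gold atoms. Lysosomes may digest the tau coating, but they cannot destroy an element, so k is zero for every antibody. The balance reduces to dM/dt = u, and M at four hours is the accumulated uptake. Any particles released again make this a net figure. The investigator's plan is sound, and the calculation follows directly.

1. Convert instrument counts to gold mass using standards in the same matrix, and confirm that the samples fall within the calibrated range.
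2. Subtract the untreated-well blank. Use cell-free wells given particles to check that gold stuck to the plastic contributes little.
3. Divide by the viable cell count to obtain G, the gold mass per cell. Check that viability is similar between treatments.
4. At each dose within each preparation, calculate fold uptake, F = G(candidate)/G(isotype). Because all wells receive the same particles, mass per particle cancels, and F is also the ratio of particles per cell.
5. Plot F against antibody dose, and summarise its mean and spread using the three preparations as the independent replicates.
6. Rank from highest F to lowest at matched doses. A value reliably above 1 means that the antibody increases net particle uptake.

The antibody that consistently gives the most gold per cell is the one to choose for bringing these particles into microglia.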